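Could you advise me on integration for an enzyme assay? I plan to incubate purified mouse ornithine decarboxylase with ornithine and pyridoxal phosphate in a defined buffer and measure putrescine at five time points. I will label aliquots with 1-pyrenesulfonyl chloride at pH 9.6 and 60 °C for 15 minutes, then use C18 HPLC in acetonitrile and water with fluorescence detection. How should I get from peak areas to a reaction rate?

Integrate the single putrescine peak and calibrate against identically labelled putrescine standards. Adding several peaks together comes into play with this label and separation when you measure histamine, which gives three fully labelled peaks of the same mass. Your purified enzyme makes putrescine in a defined mixture with no source of histamine, and putrescine gives just one peak. Locate it with a standard beside a reagent blank, convert its area to an amount at each time point, and take the initial slope as your rate.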